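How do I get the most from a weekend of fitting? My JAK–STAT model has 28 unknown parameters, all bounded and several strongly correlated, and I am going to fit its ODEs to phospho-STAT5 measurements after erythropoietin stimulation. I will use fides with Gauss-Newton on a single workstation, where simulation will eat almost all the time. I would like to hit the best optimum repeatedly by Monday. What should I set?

Use the two-dimensional trust-region solver, which finds the best step within the radius that can be built from the gradient and Newton directions. The exact solver searches every direction for almost no extra time, so it sounds like the better bargain. Yet in fides with Gauss-Newton, it reaches the best fit less often per gradient evaluation on about three-quarters of biochemical models like yours.

Also let steps reflect at the bounds as often as needed, and resist stretching plausible limits just to be safe. Even tenfold widening reduces efficiency about half the time.

Occasional models do favor exact steps, by as much as threefold or so, and experience varies from lab to lab. Make your first batch a check, therefore, with roughly 100 identical starts for each solver and everything else held equal. Pool the results and mark every run within two negative log-likelihood units of the winner, extending the batch if only a few get marked. Compare the marked totals and the marks per gradient evaluation. Without a clear lead for exact steps, give the rest of the weekend to the two-dimensional solver.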